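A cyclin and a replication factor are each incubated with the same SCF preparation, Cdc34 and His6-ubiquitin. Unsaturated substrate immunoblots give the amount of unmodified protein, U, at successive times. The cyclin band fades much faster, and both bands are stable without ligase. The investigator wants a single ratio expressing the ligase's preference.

Both rates were measured with tagged ubiquitin. Conversion is 1 − U(t)/U(0); write its initial slope as v = s × k, where k is the untagged rate and s is the tag's effect. For substrates A and B,

vA/vB = (sA/sB) × (kA/kB).

The tag cancels only if sA = sB. Identical reagents cannot ensure this, because His6 can leave one factor near one while greatly lowering the other. A working control says nothing about the other substrate's factor, and the scant evidence supplies no correction. Therefore, repeat both reactions with untagged ubiquitin and report kA/kB directly.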